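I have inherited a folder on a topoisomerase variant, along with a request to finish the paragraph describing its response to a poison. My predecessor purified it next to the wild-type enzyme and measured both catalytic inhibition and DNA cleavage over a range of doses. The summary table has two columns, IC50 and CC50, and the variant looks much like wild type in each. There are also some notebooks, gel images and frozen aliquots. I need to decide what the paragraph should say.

A half-maximal concentration is defined relative to its own curve's top, so a tall curve and a nearly flat one can share it. For a poison, that height matters, because the harm comes from trapped breaks. The CC50 column leaves it out, and the IC50 column cannot supply it, since catalysis may be blocked with little DNA held open. Even a CC50 below wild type would be compatible with resistance. For now, all I can write is that potency is retained and the classification is undetermined.

To get further, I need the heights. I will look in the notebooks for matched enzyme and DNA concentrations, comparable activity without drug, and doses that reach saturation. If those are missing, I will thaw the aliquots and repeat the work, because I do not want to confuse weak protein with resistance.

From the images I will measure whichever product this drug induces, nicked plasmid for single-stranded breaks or linear plasmid for double-stranded ones. It stays as a percentage of input DNA, with no stretching of curves to a common top.

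Next comes the fit: cleavage = baseline + A × c^h / (CC50^h + c^h), for dose c and Hill slope h. Drug-free cleavage can be a tenth of the DNA or more, so each enzyme needs its own baseline. Then I will take A(variant)/A(wild type) and its uncertainty from the replicates. Should A prove small, the tabulated CC50 may be mostly noise.

The paragraph can say "sensitive" only if the net plateau and the potency both survive. A plateau down by something like five- to eightfold, or a clearly raised CC50, would support biochemical resistance. I will describe a lesser fall as partial, since there is no validated dividing line and the evidence covers few enzymes.

Finally, I will ask for a comparison in cells that differ only by this substitution, remembering that another drug-sensitive target could keep them susceptible.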